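When real events are scarce, occasional errors among ordinary cases can dominate the count.

In malaria parasites, failure to disrupt a gene is often taken to mean that it is essential. Dispensable genes sometimes resist for technical reasons, however, and in redundant families these can outnumber the essential ones.

In human genomes, searches for new Alu repeats also pick up reads from related 7SL genes. These mistakes are few overall, but loom large among apparent gene disruptions, because real ones are very rare.

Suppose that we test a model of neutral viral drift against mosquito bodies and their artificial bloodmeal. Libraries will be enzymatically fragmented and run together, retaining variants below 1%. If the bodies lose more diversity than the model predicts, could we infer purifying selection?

This inference also trusts rare calls, which background mistakes can multiply. Damaged bases, like failed constructs or 7SL reads, would join the tally, and their absence from bodies would imitate selection.

Limited evidence shows that individual bloodmeal batches can have inflated diversity from rare G>U calls, even without acoustic shearing. Oxidation in blood is the probable source. Before inferring selection:

1. Call each sample separately at matched depth.
2. Compare all twelve substitution types, in genome orientation, across meals and co-sequenced bodies.
3. If only meals have excess G>U, substitute the stock or an unaffected meal made from it.
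4. Recalculate diversity with and without G>U in every sample, and see whether the departure from the model persists.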